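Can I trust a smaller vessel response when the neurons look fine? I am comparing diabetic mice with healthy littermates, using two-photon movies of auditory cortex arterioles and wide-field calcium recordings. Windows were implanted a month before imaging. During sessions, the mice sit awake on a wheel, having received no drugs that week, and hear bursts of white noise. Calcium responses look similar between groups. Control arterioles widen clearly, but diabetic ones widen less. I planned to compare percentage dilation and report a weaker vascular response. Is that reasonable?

Yes, go ahead with that comparison.

Normal calcium signals alongside weak dilation would worry me in mice sedated with chlorprothixene. That drug can nearly abolish arteriolar dilation while leaving wide-field neuronal responses looking healthy. When animals cannot be awake, the remedy is about 1% isoflurane without it, bearing in mind that blunting is reported above roughly 1.5%. Your mice are awake and drug-free, so neither effect applies. You already have the preferred preparation for studying normal coupling.

I would finish the job as follows.

1. Confirm that the vessels lie in sound-responsive cortex and are arterioles. Dual-wavelength intrinsic imaging helps separate them from veins.
2. Match resting size and depth between groups. Deeper segments tend to respond a few tenths of a second earlier.
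3. Use the same stimulus throughout. If you collect more data, 2 seconds of white noise at 80 dB is a sensible starting point.
4. Choose the peak search window from your own pilot traces, and check that diameter recovers between trials. Treat running trials identically in both groups, since movement also changes vessel diameter.
5. Average the trials for each vessel, then calculate 100 × (peak diameter − baseline diameter) / baseline diameter.
6. Compare groups with the mouse as the experimental unit. Report baseline diameter, onset time and peak time alongside dilation.

Response sizes and drug effects are not consistent across laboratories, so verify your own preparation by putting silent trials through the same calculation. Control dilation should clearly exceed those fluctuations. If your bursts repeat at a fixed rate, you can also look for a peak at that frequency in the diameter spectrum.

If the group difference holds up, report it as reduced sound-evoked dilation in diabetic mice with similar wide-field calcium responses. There is no sedative effect to explain it away and no reason to repeat the work under anaesthesia.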